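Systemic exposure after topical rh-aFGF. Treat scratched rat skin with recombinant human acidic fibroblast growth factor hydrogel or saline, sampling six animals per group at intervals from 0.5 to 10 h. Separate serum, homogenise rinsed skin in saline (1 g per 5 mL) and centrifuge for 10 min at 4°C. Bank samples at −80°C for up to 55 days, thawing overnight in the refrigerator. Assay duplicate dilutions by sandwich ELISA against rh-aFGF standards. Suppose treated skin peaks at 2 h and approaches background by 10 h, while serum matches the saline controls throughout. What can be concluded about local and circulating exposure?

An aFGF molecule leaving the gel meets heparan sulfate in the wound, which holds it locally until it is internalised or degraded. Any that reaches blood is greatly diluted and quickly cleared, so a skin peak with flat serum is physiologically reasonable.

The molecule could also disappear after sampling, since free aFGF is only marginally stable and is sensitive to proteases. It meets these during clotting or homogenisation, is essentially inert for 55 days at −80°C, and then spends some hours liquid near 4°C, where it remains largely folded and proteolysis is slow. Some loss is plausible, including on the bench, but the 2 h peak shows that recognisable protein survives even in wound homogenate. Similar losses across samples would lower the curve without creating its rise and fall. Hiding substantial serum exposure would require nearly complete loss, which is unlikely with mostly cold handling. A low spike in fresh blood, carried through the procedure, would quantify recovery.

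Some matrix-bound molecules will also leave with the pellet, so skin values represent the saline-extractable fraction.

The results support transient local exposure, with extractable immunoreactive aFGF peaking around 2 h and nearly gone by 10 h, and no detectable increase in circulating aFGF from 0.5 to 10 h. Absorption below the assay's detection limit remains possible.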